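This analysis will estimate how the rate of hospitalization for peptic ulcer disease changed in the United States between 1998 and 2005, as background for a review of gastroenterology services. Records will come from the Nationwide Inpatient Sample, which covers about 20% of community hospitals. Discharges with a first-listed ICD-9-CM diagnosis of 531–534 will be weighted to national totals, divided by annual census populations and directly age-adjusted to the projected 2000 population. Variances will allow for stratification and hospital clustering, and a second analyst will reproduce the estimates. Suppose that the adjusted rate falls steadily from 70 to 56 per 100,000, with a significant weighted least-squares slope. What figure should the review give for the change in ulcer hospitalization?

Codes 531–534 sit next to 535, gastritis and duodenitis, so more precise endoscopic diagnosis could move patients out of the ulcer category without preventing a single admission. To explain this result, however, relabelling would have to remove one ulcer diagnosis in five, or roughly 40,000 discharges a year by 2005. That would require a major change in diagnostic practice within seven years. Endoscopy was already routine for upper gastrointestinal bleeding well before 1998, and ICD-9-CM applied throughout. Most ulcer admissions also involve bleeding or perforation, where the lesion is usually seen directly and is unlikely to be recoded as gastritis. Any remaining drift should be small beside the observed fall.

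The result will therefore be read as a real decline. The review should state that the age-adjusted rate of hospitalization with a first-listed diagnosis of peptic ulcer fell by 20% between 1998 and 2005, from 70 to 56 per 100,000, with the design-based confidence interval. This is an absolute reduction of 14 per 100,000, averaging about 3% a year.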